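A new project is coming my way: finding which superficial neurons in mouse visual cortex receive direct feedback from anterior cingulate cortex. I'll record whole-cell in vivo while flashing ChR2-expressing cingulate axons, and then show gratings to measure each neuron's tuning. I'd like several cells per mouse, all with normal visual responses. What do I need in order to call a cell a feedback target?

A flash-evoked EPSP won't be enough, since a firing neighbour could supply it. Blocking spikes in every recording would ruin the tuning measurements, so I need a drug-free criterion that I've validated first.

In mouse motor cortex, short-latency EPSPs driven by 20 mW light survive surface tetrodotoxin (TTX), and longer-latency ones don't. Visual cortex lies outside that evidence, so I'll begin with the same recipe and check that it transfers.

I'll use 2 ms, 20 mW flashes in a 400 µm spot and note when each EPSP reaches a tenth of its peak. At the end of the first sessions I'll apply 1 mM TTX, confirm that spikes are abolished, and see which EPSPs are left.

Managing without 4-AP is tentative even in motor cortex. Several cells with lost responses will therefore get 100 µM on top of the TTX. If early EPSPs hold up unaided and nothing is rescued, I'll omit it. Any rescue means both drugs define my connected group.

The 5 ms threshold comes from anterior lateral motor cortex, so I'll set mine from my own pre-drug latencies. With overlap, I'll settle for one drug-tested cell per session. With a clear gap, I'll infer targets by timing at the same light settings.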